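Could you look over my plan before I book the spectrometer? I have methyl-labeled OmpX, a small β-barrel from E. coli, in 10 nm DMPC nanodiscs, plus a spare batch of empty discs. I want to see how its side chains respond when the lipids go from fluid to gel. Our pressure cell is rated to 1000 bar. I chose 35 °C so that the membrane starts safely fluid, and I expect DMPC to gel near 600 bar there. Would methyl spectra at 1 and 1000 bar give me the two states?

Work near 25 °C instead. At 35 °C, both spectra would probably come from mostly fluid discs.

Your 600 bar figure applies to protein-free lipid. A disc this size has only about four lipid shells around the barrel. Simulations indicate that the inner two stay disordered to fit its surface and thickness, while the others gel late. The effect resembles lowering the melting temperature by 10 °C.

1. Estimate the midpoint as P ≈ s(T − Tm) + ΔP. Use a slope s of 60 bar/°C, a protein-free melting temperature Tm of 25 °C and a protein offset ΔP of 600–650 bar. Your plan gives 1200–1250 bar, beyond the cell's rating.

2. Bring that midpoint toward the middle of your range. At 25 °C it should lie near 600 bar, and the loaded discs should still start fluid.

3. Record one-dimensional proton spectra of both batches every 100 bar, equilibrating for 15 minutes per step. Find the sigmoidal inflection in acyl-chain intensity for each, and subtract to get your offset. Cool the sample if signals stay strong without an inflection, and warm it if they start weak.

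4. Repeat a few degrees warmer, which also reveals more of the empty-disc curve. The inflection should move to higher pressure, and it should vanish with a low-melting unsaturated analog of DMPC. A smooth decline alone does not establish gelation.

5. Label your spectra from the OmpX-disc curve. Above its transition, report gelled outer lipids with a probably fluid-like inner layer. NMR averages over the shells, so that distinction rests on simulations of scaffold-free bilayers.

6. Compare the methyl signals with that curve. Lipid-facing methyls may broaden, and interior ones may gain a second, slowly exchanging peak. Look for transferred population before blaming relaxation for lost intensity.

The starting numbers rest on one protein, lipid and disc size, so trust your own curve over them and avoid extrapolating outside 25–35 °C.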